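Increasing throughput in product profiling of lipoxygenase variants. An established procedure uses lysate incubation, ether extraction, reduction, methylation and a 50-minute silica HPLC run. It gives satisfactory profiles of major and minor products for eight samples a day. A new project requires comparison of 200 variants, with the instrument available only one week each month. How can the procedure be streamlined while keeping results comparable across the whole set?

Screen all 200 variants with a short reversed-phase run of the reduced free acids, and reserve the established procedure for about 20 interesting ones. This removes ether extraction and methylation.

Express and incubate in deep-well plates, fixing substrate concentration (say 100 µM), time and temperature, with good aeration. Adjust lysate to give similar conversion, around 20 to 30%, because secondary reactions distort profiles. Reduce with 1 mM TCEP, add an internal standard and two volumes of acetonitrile, then centrifuge. Prepare samples between instrument weeks and store them sealed in glass at −80°C.

Start with a 100 mm core-shell C18 column and acetonitrile/water/acetic acid near 60:40:0.01, monitoring 235 and 270 nm. At 12 minutes per cycle, duplicate cultures take 80 hours, so an autosampler could finish them, with controls, in one week.

First compare both methods on about ten diverse variants, checking minor products and positional isomers, which may co-elute. Randomise variants, put wild type and empty vector on every plate, and inject a frozen pooled reference every 15 to 20 samples to link sessions. Report product percentages and total conversion.

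If essential isomers won't separate, keep silica and batch the preparation beforehand. Even the unchanged run allows about 28 injections daily around the clock, covering the set once in two instrument weeks.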